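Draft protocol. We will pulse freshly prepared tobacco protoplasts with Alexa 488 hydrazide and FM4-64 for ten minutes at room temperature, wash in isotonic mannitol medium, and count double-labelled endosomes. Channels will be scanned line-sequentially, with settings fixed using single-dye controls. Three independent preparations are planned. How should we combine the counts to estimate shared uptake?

Comments. Bleed-through is the obvious concern, but sequential scanning and single-dye controls cover it.

Combining counts also assumes that labels added together arrive together. An intervening layer can delay one, creating a bias that no replication removes. In intact Chara, the wall probably does this, yielding single-labelled endosomes that resemble sorting, so both dyes are loaded for 45 minutes on ice before warming. That delay requires a wall, however, and fresh protoplasts have had theirs removed. Both dyes meet the membrane directly, so the ordinary pulse and analysis stand.

1. Run the ten-minute pulse at room temperature as drafted.
2. Image every preparation at the same interval after washing.
3. For each cell, divide double-labelled puncta by all Alexa-positive puncta.
4. Average within preparations, then report the mean and spread of those three values.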